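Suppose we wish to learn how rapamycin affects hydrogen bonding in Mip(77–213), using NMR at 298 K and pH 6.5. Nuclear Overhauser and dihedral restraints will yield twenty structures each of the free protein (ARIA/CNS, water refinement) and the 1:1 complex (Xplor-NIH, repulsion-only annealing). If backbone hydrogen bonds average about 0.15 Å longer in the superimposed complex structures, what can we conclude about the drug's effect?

I imagine reporting that rapamycin weakens backbone hydrogen bonds and turning out to be wrong, although both ensembles had few violations, good geometry and tight superposition. What would those checks miss? They show agreement with the restraints, but NOE bounds and dihedral ranges are too loose to fix hydrogen bond lengths to 0.15 Å. At that scale, the energy function largely decides where the atoms sit.

That takes me back to the calculations. The free protein was refined in water with electrostatics and attractive van der Waals terms, which pull donors and acceptors into favourable contact. The complex was annealed with repulsion only, so it lacks that pull. The program names matter less than this difference in physics. I would expect longer hydrogen bonds in the complex even if rapamycin did nothing, and a bias of roughly one or two tenths of an ångström is quite plausible. That covers the whole effect. Averaging twenty structures preserves the bias, and superposition cannot alter internal distances.

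A real average lengthening of that size would also mean substantial weakening across the fold, which seems unlikely for a ligand binding in one pocket.

I would conclude nothing about the drug's effect from this difference, which is most likely a refinement artefact. I would recalculate both states with identical restraint treatment and water refinement, expecting most of the gap to disappear. To detect real changes, I would compare through-hydrogen-bond N–C′ couplings by long-range HNCO in both states, supported by amide shifts and hydrogen exchange.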